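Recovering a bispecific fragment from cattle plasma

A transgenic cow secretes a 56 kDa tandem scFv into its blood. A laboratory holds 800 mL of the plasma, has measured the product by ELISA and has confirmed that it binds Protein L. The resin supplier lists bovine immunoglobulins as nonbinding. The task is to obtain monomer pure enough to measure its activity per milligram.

Capture and sizing alone can leave bovine protein in the preparation. IgG carries over, probably through sheer abundance, albumin travels in complexes with the product, and a kappa-chain species of about 50 kDa coelutes with the monomer.

Precipitate with 50% saturated ammonium sulfate, redissolve in PBS and capture on Protein L. Wash, elute with acid, neutralize and exchange into PBS at pH 7.2. Next, **apply the eluate to Protein G and collect what passes through**. The product's lack of an Fc is what makes this work, because the resin retains the contaminating IgG. Expect roughly nine-tenths removal, but verify it by ELISA as 1 − (IgG mass after / IgG mass before), and check product recovery, since constructs differ.

Fractionate on Superdex 200, where albumin complexes mostly elute early. Silver-stain about 500 ng per fraction on nonreducing 8% gels. On reduction, disulfide-linked kappa dimers fall to about 25 kDa while the product stays put. Confirm albumin and product by blot, then pool the cleanest monomer fractions without the dimer shoulder.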